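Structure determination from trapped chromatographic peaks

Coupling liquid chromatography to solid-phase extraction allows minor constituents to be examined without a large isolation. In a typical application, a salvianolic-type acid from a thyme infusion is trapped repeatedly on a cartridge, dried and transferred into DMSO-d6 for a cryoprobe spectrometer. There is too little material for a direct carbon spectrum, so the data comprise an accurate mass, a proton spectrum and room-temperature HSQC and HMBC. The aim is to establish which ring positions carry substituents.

It is tempting to regard every position without an HSQC cross-peak as substituted. However, aromatic and oxymethine resonances of these acids can broaden beyond detection in both the proton and carbon dimensions. The other peaks remain narrow, so even a sensitive probe can deliver a convincing undercount.

Subtract the observed C–H and exchangeable protons from the hydrogens in the formula, without assuming that unexplained hydrogens are hydroxyls. If the assignments balance, proceed normally.

Otherwise, add a few microlitres of D2O to the same sample, starting with less in a microtube, and repeat the proton spectrum. Overlay the two traces and search for signals present only in the second. OH and COOH peaks will fade, but hidden C–H protons may surface as broad singlets, and these belong in the total.

Where gaps remain, collect HSQC and HMBC near 328 K, if the probe permits, and read carbon shifts from the cross-peaks. Assign substitution only afterwards. The remedy is documented for few compounds, so verify that every coupling has a partner and every atom has an assignment.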